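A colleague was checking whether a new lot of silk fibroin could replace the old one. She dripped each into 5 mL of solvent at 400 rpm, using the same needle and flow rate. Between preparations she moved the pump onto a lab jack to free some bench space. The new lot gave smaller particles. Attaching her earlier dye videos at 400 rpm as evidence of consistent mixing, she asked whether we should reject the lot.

The lot cannot be judged yet, because equal rpm does not establish equal mixing. If the needle rose with the pump, the drops fell farther. At this scale, a few centimetres can reduce mixing time by a factor of about five to eight, rivalling or beating a doubling of speed. Feed height can also change fibroin particle size, so the jack could explain her finding.

She should first reconstruct both distances from tip to liquid. Using those two and a third, she should film single tracer drops at 200, 400 and 800 rpm, with four or more repeats each, and time the 95% approach to uniform colour. Both variables belong in the check because height can matter greatly with good circulation and hardly at all with slow stirring. The factor above is approximate and poorly established across solvents and vessels, so her own timings and their spread take precedence.

She should then prepare replicate batches from both lots at one clamped height and speed, keeping needle bore and flow unchanged so that shear is constant. Only a difference in size, polydispersity or yield that survives this comparison should count against the new lot.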